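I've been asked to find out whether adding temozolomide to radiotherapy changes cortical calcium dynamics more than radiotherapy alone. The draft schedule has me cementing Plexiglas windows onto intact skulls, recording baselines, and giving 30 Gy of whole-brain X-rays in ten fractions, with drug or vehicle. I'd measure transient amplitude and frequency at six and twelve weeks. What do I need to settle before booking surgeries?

Both arms would have windows in the beam. X-rays can degrade this kind of window, though that rests on anecdote and the mechanism is unknown. I could mistake a poorer view for weaker transients, and unexposed sham windows wouldn't correct that.

If individual baselines were essential, I'd first compare clarity, reflectance and vessel sharpness in irradiated and sham windows over twelve weeks. But my question is between groups. I'll randomize age-matched mice to both treatments and a sham arm, implant everyone after treatment, and check that their windows stay equally clear.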